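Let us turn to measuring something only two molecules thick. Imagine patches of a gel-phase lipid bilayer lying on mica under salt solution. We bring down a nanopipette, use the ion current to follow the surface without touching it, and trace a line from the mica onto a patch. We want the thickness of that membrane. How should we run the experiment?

An ion-conductance image records the surface plus the gap that the pipette keeps above it, and that gap depends on surface charge and bias. Because lipid and mica differ in charge, the apparent step changes with voltage, even in 150 mM salt.

You may be tempted to average the heights at +100 and −100 mV. Don't, because they are not symmetric about the thickness. With a fine pipette in DC mode, a 5 nm bilayer averages near 9 nm for DPTAP or DPPE, and near 3 nm for DPPG. The probable explanation is that the gap is widest near zero charge and narrows for either sign. Subtracting the images won't give thickness either, though it shows charge contrast.

So begin by scanning one edge at +100, then −100, then +100 mV, pipette relative to bath. Wait two to five minutes after each switch, and include stacked layers if you can. A reversible change at the mica step alone indicates the artifact. Failure to return suggests drift or sample change. And remember that two similar readings can both be low.

Next, read thickness where one bilayer lies on another of the same lipid. The surfaces are identical, so the gap cancels. For DPTAP, that step ignores bias and matches atomic force microscopy. For height above the mica itself, use AFM in the same buffer at about 100 piconewtons to limit deformation. Compare with the expected molecular height, since AFM can feel charge too.

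If you have neither option, first try simulating the gaps for your pipette and effective charges, and subtract the lipid-minus-mica difference. That is an estimate until you check it against a known thickness.

Hopping mode is probably affected too, so check first there, and with other lipids, salts or substrates. For our three lipids on mica, use +100 mV uncorrected if you can accept a nanometre of error. Otherwise, measure a stacked step or use AFM.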